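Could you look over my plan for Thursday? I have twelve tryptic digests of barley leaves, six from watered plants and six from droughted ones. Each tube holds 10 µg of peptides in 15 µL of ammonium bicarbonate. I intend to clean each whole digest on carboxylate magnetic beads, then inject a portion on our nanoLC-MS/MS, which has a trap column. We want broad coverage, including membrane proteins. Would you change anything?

Your plan is sound. What I checked first was how much peptide enters each clean-up. At roughly 10–250 ng, losses, probably from adsorption, take a noticeable share, and I would add 0.01–0.1% mixed-length polyethylene glycol (PEG) before the beads. You have 10 µg per tube, so surfaces can claim only a small fraction, and PEG should bring no extra identifications. Run the ordinary bead clean-up, known as SP2, without a carrier.

1. Add 6 µL of washed beads at 50 µg/µL, with hydrophilic and hydrophobic types mixed 1:1, to each digest.
2. Pipette in 399 µL of acetonitrile and mix. Measure this carefully, because binding relies on reaching 95%.
3. Wait 5 minutes, magnetize for 2 minutes and discard the liquid.
4. Wash twice by resuspending in 500 µL of acetonitrile.
5. Elute twice with 54 µL of 2% acetonitrile, pool, and spin at 20,000 × g for 10 minutes.
6. Concentrate and acidify the supernatant, then inject your normal load.

Interleave watered and droughted samples during both preparation and acquisition.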